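What survives a cleanup depends on how it sticks, and the target may not stick as intended. In today's reading, charge-based enrichment of aortic extracts retains versican carrying charged sugar chains. Cleaved pieces without those chains emerge earlier, so the chosen fraction underreports that end of the protein.

Similarly, amine-coated particles collect long-chain fluorinated pollutants from milk extracts, but an acetone rinse for fat can release them, probably because the binding is partly hydrophobic. Both procedures leave target in a tube nobody analyses.

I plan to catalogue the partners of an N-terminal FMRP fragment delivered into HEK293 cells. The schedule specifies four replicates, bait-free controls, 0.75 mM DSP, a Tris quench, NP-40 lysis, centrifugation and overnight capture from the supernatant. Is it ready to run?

I have an unanalysed tube too, and selective loss into it would skew every replicate alike. My pellet matches the early fractions and the acetone. Crosslinked FMRP assemblies probably form networks that settle there, leaving me a misleadingly short partner list. Those chemists can analyse another liquid fraction, whereas I must keep my bait dissolved.

So the dose has to change. My 0.75 mM lies where most of this fragment turns insoluble, and its soluble window, 1–10 µM, is too distant for a few twofold dilutions. I will write in 10 µM for 30 minutes at room temperature, pilot 0.5–100 µM against no DSP, and blot both fractions. The replicates will get the highest dose that drives no extra bait or endogenous FMRP into the pellet.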